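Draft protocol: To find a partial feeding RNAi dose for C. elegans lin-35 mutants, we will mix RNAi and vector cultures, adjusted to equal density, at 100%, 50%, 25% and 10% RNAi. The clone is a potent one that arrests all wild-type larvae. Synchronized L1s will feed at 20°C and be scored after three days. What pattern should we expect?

Comments: Unequal bacterial growth could distort the proportions, but the densities are matched. Widely spaced doses can also miss a transition when the starting dose is barely sufficient. That is probably why cel-1, which works poorly in wild type, can lose nearly all its effect on lin-35 when a third is replaced with vector.

This clone, however, is fully effective without any sensitizing mutation, so a hypersensitive strain should have dose to spare. Expect arrest to stay high at first and decline only at greater dilution, possibly beyond 10%. The wide series is appropriate.

1. Seed the four mixtures as drafted, alongside vector alone.
2. Score arrest on day three.
3. Choose a partial dose, continuing the series downward if necessary.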